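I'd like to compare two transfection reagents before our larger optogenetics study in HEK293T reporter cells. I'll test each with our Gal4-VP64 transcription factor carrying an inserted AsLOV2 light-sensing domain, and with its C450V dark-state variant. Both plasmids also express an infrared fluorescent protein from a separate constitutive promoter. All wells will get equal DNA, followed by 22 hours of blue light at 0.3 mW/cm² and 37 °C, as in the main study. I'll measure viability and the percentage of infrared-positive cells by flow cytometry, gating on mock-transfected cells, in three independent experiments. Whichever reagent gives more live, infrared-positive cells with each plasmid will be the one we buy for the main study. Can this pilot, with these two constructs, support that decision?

The decision rests on comparing reagents within each plasmid, so the concern is anything that could favour one reagent here without doing so in the main study.

The illumination deserves attention first. Although 0.3 mW/cm² is modest, 22 hours delivers about 24 J/cm², enough that photochemistry in the medium could stress cells. The C450V variant is also not necessarily inert, because without the adduct-forming cysteine its flavin can still absorb blue light and generate reactive oxygen. A reagent that delivers more plasmid might therefore cause more damage. However, both reagents face the same constructs and light as in the main study, so any such loss is a real cost that belongs in the comparison. Dark controls would explain it without changing the purchase.

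Next is whether the marker reports fairly. The two transcription factors should activate the reporter differently, but the infrared protein has its own constitutive promoter. Any competition from VP64 for transcriptional machinery would also occur in the main study, and the reagents are being ranked on the same plasmid. Flavin fluorescence from C450V is green, well away from the infrared channel. Infrared proteins generally depend on biliverdin and may leave weak expressers undetected at this early time, but the cells, chromophore supply and timing are shared. That should lower both percentages without reversing a clear difference, and mock-transfected cells establish the background.

Finally, a harsh reagent could give a high positive percentage among few survivors. Measuring viability and choosing on live, positive cells addresses this. Three independent experiments should reveal a practically useful advantage, while a near tie would mean that either reagent is acceptable.

The pilot makes no claim about light switching, so it does not need C450V to be a perfect dark control. These two constructs can support the purchasing decision, and I recommend proceeding as planned.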